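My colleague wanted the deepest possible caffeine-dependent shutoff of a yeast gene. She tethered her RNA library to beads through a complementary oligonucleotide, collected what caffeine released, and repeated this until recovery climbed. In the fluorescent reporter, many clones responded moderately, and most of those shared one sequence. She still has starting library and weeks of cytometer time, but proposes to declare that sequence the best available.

Her conclusion covers only RNAs that could attach to the beads. An aptamer that buries its docking site gets rinsed off however powerfully it regulates, so more capture clones will mostly supply repeats. Provided tethering leaves caffeine recognisable, she should add about ten rounds of column SELEX from the original library. She should then measure several hundred late-round clones individually, even if the pools seem dead, because one exceptional switch barely moves an average. A better hit is not assured, as evidence is limited. Checking whether confirmed outliers anneal to her oligonucleotide will reveal what she was missing.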